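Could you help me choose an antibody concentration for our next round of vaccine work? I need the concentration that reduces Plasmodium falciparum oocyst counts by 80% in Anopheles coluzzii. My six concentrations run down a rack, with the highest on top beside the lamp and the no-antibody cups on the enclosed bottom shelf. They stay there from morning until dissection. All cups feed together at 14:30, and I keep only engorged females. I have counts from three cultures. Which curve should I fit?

Fix the rack arrangement before fitting anything, because your light gradient follows your concentration gradient. Darkness around the meal raises oocyst prevalence and intensity even when mosquitoes feed together and take similar meals. Your shaded controls probably inflate the apparent reduction, which would lead you to choose too little antibody. The existing data cannot separate shelf from concentration.

First, repeat the series with all cups enclosed identically. Keep them dark for three hours before feeding, under foil while feeding, and in opaque containers for about 18 hours afterwards, before returning to 12:12 lighting. Distribute controls and concentrations across every shelf, and verify temperature and humidity inside the containers.

Second, look for controls reaching at least 50% prevalence and five oocysts per midgut.

Third, fit a negative binomial concentration-response model with feed and cup as random effects. Find where 100 × (1 − treated/control) reaches 80, and report its confidence interval and the prevalence results.

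Do not apply a borrowed correction factor. The lighting evidence rests on one colony and parasite strain, and measuring your own effect requires dark and lit cups from the same feeds.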